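An identifying test selects everything that shares the tested features, including populations that its designers never examined. The intended population then appears larger than it is, and acquires properties that belong to others.

Routine typing of Staphylococcus aureus, for example, reads just seven conserved genes. Laboratory mice can arrive carrying bacteria that match an experimental strain at all seven. Colonies recovered later are attributed to that strain, even if it never took hold, until finer typing tells them apart.

Similarly, inflamed mouse skin can contain cells that pass several tests for macrophages although they probably come from another lineage. Adding more of the shared tests does not help. The populations separate when stained for something on which they differ, the neutrophil marker Ly6G.

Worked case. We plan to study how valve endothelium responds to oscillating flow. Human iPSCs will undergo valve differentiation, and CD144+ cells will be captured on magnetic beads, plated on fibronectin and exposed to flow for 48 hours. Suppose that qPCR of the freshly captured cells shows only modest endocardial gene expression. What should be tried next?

Membership of this sample rests on one widely shared feature, so its expression is an average over every population with that feature. CD144 corresponds to the seven conserved genes, and vascular endothelium to the resident bacteria. Vascular cells weaken the endocardial signal, and their response to flow would be reported as a valve response. Adding CD31 would be like adding another macrophage test, since both subtypes carry it.

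The next step is a live sort on markers that differ. Stain for viability, CD144, LEPR and CLDN5, using extracellular epitopes and confirming CLDN5 staining on unfixed vascular cells. From live CD144+ singlets, collect the LEPR+ CLDN5− fraction, which holds chamber and valve endocardium, and retain CLDN5+ cells as a vascular comparator. NPR3 is unsuitable for positive selection because valve endothelium lacks it. Validation across lines is still wanting, so confirm before plating that the endocardial fraction has more TMEM108 and less A2M than the comparator.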